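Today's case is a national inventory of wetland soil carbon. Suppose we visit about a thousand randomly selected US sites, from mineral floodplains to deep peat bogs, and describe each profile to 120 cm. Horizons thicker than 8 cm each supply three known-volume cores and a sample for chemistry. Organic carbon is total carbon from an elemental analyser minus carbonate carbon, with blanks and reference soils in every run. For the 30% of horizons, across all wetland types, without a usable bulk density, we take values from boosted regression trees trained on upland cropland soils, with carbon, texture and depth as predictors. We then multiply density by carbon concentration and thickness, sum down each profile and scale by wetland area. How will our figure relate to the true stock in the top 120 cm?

At first sight, we should land close to the true stock. Our sites are random, our carbon measurements are controlled, and with a thousand profiles we might expect errors in predicted density to average out.

They will do so only if the predictions are about as often too low as too high. Our model learned from cropland soils, mostly with a few percent carbon and densities of roughly 1.0 to 1.6 g/cm³. Peat has around 40 to 50% carbon and a density nearer 0.1. Regression trees do not extrapolate, so they will treat peat like the most carbon-rich cropland they have seen and assign it perhaps 0.8 to 1.0. We would then multiply that inflated density by a very high carbon concentration. A 30 cm peat horizon at 40% carbon and 0.1 g/cm³ holds 12 kg of carbon per square metre, but at 0.9 we would record 108.

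The gaps include the bogs, so this is no minor correction. As a rough illustration, if organic horizons hold half the true stock and we overstate 30% of them fivefold, we inflate the national total by 60%. More sites would not reduce that bias.

We should retrain the model on our own measured wetland horizons and validate it on held-out sites, checking organic and mineral soils separately. As planned, our figure will substantially overestimate the true stock, with most of the excess coming from peat.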